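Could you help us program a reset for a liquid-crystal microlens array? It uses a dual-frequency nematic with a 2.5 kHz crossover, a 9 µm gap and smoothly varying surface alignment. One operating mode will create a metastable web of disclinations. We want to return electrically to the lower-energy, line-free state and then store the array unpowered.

Your reset has to outlast the field that performs it. Trapped patterns can rebound after being forced out of sight, probably because the forcing leaves their underlying structure intact. In thinner patterned cells, grids can partly re-form after low-frequency drive has raised the director. I suspect your web could as well, leaving scattering that you would attribute to poor lenses.

Rather than relying on low frequency alone, borrow what works in those cells: unsettle the lines with the strong fluctuations found near crossover. Try a steady 10 Vrms, since thicker cells need somewhat more than the usual 8, and sweep from 7 kHz to 1 kHz over tens of seconds. Hold until the array is mostly upright and without lines, then cut the drive. Your gap is beyond the tested range, so confirm over repeated cycles, with polarizers removed, that the relaxed lenses stay clear.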